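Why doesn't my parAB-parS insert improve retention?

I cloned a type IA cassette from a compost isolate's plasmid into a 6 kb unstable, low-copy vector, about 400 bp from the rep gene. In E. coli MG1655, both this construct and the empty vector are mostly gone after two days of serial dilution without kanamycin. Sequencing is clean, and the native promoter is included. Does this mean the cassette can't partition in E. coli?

You can't tell yet. Your rep gene is probably within reach of ParB, which can spread several kilobases from parS and silence what it covers. Impaired replication could cancel the gain from partition. A terminator won't prevent that, and a spacer might not.

Bracket the entire cassette with two symmetric, high-affinity lac operators, keeping the origin, rep, kanamycin marker and any reporter outside. Then put lacIq on the same plasmid and use medium free of IPTG and lactose. Don't count on MG1655's own lacI. The operators need plenty of bound repressor to obstruct ParB, and supplying it can turn near-background retention into retention by most cells.

Test the bracketed cassette and the empty vector, both with and without lacIq, using three cultures apiece. Plate without antibiotic at generations 0, 20 and 40, then replica plate to find the resistant fraction. Compare copy numbers by qPCR too.

A benefit that depends on lacIq suggests that spreading concealed a working cassette. Keep all those controls, since this remedy hasn't been widely tested.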